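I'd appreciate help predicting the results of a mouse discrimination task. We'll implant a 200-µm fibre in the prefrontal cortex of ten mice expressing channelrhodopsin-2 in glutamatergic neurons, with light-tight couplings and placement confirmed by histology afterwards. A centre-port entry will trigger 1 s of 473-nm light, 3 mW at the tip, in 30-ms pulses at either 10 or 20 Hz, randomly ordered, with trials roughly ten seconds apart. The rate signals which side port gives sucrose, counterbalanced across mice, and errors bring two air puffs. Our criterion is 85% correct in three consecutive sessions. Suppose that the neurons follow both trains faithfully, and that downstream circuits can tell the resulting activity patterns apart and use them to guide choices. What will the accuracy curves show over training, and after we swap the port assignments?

Two-choice discrimination was developed with external cues such as tones and odours. It relies on the cues being distinguishable, repeatable, available to guide action and not disruptive to responding. Prefrontal stimulation bypasses the sense organs, but your assumptions supply the first three properties, and randomized order and counterbalancing make side preference useless. Disruption would mainly mean seizures from repeatedly driving excitatory cortex. Those deserve watching for, but one-second trains at modest power, separated by about ten seconds, are unlikely to derail the cohort.

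The method also assumes that the intended cue is the one being used, and brain tissue absorbs blue light. Your trains have duty cycles of 30% and 60%, so they deliver 0.9 and 1.8 mJ per trial. As a rough estimate, that warms tissue near the tip by a tenth of a degree to a few tenths, with the difference between trains smaller still. To drive choices, that slight, slow difference would have to rival directly evoked, time-locked spiking, which is implausible. Your couplings also remove the obvious visual cue. Faint light could reach the retina through tissue, and opsin-negative mice would test that, but the task doesn't need it to be learnable.

I expect accuracy to start near 50%, perhaps with early side biases, and rise over sessions until most mice hold at least 85% for three consecutive sessions. Learning will probably take days to a few weeks and vary between animals, so the group curve will look smoother than individual ones. Immediately after the swap, accuracy should fall well below chance, to roughly 10–20% on the earliest trials, as the mice apply the old rule. It should then climb through 50% and return to criterion. That pattern would show a learned, reversible association between stimulation and port, although the mice could be using pulse count or total activation as well as rate.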